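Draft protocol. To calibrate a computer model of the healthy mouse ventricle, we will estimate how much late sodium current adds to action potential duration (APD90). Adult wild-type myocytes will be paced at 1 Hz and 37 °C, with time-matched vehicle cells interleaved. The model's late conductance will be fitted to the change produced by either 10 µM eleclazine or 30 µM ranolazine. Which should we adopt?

Comments. Rundown is the usual concern, but the interleaved vehicle cells will account for it.

More consequential is that the fit treats adding a drug as deleting one component. When a compound also disturbs a competing process, the fitted parameter absorbs both effects. DNA researchers meet this with mirin: intended to protect reversed replication forks from digestion, it also affects a rival restart pathway and possibly makes more forks reverse, exaggerating the apparent digestion.

Here the competitors are the repolarizing currents, and inhibiting them would drive the fitted conductance towards zero or below. Ranolazine at 30 µM does prolong mouse APD90 while inhibiting late current. The near absence of IKr, its familiar potassium off-target, is no protection, presumably because it reaches other currents. The more selective eleclazine shortens APD90 in wild-type cells, suggesting that the true conductance matters.

1. Adopt 10 µM eleclazine.
2. Measure fractional block at that concentration, using one-second steps from −120 to −20 mV.
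3. Apply that fraction in the model, and fit to the percentage change in APD90 after allowing for vehicle drift.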